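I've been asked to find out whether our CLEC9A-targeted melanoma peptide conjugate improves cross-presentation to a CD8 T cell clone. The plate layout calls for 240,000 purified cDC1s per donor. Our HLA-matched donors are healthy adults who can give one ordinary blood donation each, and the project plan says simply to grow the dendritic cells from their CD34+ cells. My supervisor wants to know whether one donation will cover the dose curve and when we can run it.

The standard route would be to expand in cytokines and then differentiate on OP9/OP9-hDLL1, but that could waste each donation. These donors aren't mobilized, so their progenitors may not proliferate off feeders and may yield little on mouse stroma alone. Then I would have no dose curve.

My key decision is to start them immediately on human bone marrow mesenchymal stromal cells (MSCs) with OP9-hDLL1 for Notch. I can hope for about 100-fold growth, around ten times the OP9-based harvest, with more of it cDC1-like.

On day −1, I'll lift the feeders with 0.05% trypsin, give MSCs 16 Gy and OP9-hDLL1 30 Gy, and dispense 2,250 and 750 per well into round-bottom 96-well plates. My medium will be IMDM, 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol.

On day 0, I'll gently wash out whatever hasn't attached and seed 1,000 sorted CD3−CD19−CD34+c-KIT+ cells per well. They get 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF. Half-medium changes with cytokines follow every six to seven days.

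The evidence is thin and other groups' outcomes are mixed, with serum-free OP9 sometimes sufficing. I'll therefore run a pilot with OP9/OP9-hDLL1 alongside, sampling days 14 to 21 to fix the harvest date.

I must count and sort XCR1+CLEC9A+ cells. A loose cDC1-like gate would inflate my budget, CD141 would admit CD14+ monocytic cells, and cDC2-like cells in an unsorted harvest could contribute to the T cell response.

To size the culture, I divide my target by the product of gated yield per progenitor and sort recovery. With placeholders of 8 and 0.5, I need 60,000 progenitors, scaled out over 60 wells. At roughly 15,000 per 100 million mononuclear cells, that means 400 million. One donation could be tight, so I'll book the assay once I have pilot numbers.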